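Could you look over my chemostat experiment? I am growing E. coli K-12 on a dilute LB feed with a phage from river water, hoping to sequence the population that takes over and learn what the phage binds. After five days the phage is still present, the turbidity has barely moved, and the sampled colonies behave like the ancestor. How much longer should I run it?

Most people extend the run, but time helps little when sensitive cells escape killing. Your feed may leave them with too little receptor. Grow the ancestor with and without phage in several media, including acetate minimal medium, and calculate infected curve area divided by uninfected area. Choose a medium with a low ratio and obvious clearing, then use it for the inoculum, feed, isolation plates and resistance tests. Experience with this is mixed across labs, and growth rate also affects cell surfaces, so verify that phage makes the reactor's turbidity collapse.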